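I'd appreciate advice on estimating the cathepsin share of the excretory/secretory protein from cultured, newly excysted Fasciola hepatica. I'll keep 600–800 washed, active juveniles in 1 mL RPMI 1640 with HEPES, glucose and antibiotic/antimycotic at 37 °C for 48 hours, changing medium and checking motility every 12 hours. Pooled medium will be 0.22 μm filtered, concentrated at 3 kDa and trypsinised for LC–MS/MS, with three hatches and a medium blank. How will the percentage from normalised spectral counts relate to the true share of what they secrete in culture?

It should be a reasonable, semi-quantitative estimate of the cathepsin share released in culture, good enough to say whether cathepsins dominate, though not accurate to a few percentage points.

Ruptured juveniles would add internal proteins and push the cathepsin percentage down. To change the picture, however, they would have to contribute a substantial part of the collected protein, and appreciable death or disintegration should be visible at your 12-hourly checks. Washed juveniles normally tolerate 48 hours in this medium, so if yours stay active and intact, leakage should be minor. Some actin and glycolytic enzymes are expected anyway from vesicles and normal tegument turnover. The serum-free medium adds essentially no protein, and the 3 kDa membrane retains cathepsins comfortably.

The precision is set mainly by spectral counting, because peptides differ in detectability and counts flatten for very abundant proteins. Length-normalised counts approximate molar share, so weight them by molecular mass if you want mass share. Sum the cathepsin L and B families, counting shared spectra once, and report the mean and range across your three hatches.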